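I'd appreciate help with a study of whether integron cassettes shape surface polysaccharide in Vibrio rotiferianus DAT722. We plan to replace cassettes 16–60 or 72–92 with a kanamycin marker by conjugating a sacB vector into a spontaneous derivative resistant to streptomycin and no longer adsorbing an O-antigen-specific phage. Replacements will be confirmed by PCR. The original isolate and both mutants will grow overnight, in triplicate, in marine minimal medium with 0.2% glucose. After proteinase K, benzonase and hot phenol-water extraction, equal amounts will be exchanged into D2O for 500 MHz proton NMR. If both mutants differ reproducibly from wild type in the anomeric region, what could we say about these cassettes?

The comparison depends on what separates the mutants from the reference. Both are built in the streptomycin-resistant, phage-resistant derivative, but are compared with the original isolate. Failure to adsorb an O-antigen-specific phage most likely means that the derivative has already lost or altered its O-antigen. Hot phenol-water extraction recovers lipopolysaccharide, and its repeating sugars contribute strongly to the anomeric region, so this inherited change could explain the entire difference.

Agreement between the two mutants offers no reassurance, because a shared background predicts the same change in two non-overlapping deletions. PCR confirms the replacements but cannot reveal that background defect.

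The result would therefore show that the mutants' extracted polysaccharide differs from that of the original isolate, without establishing a role for either cassette block. Both would probably differ even if the cassettes did nothing. The undeleted resistant parent should be grown, extracted and measured alongside them. If it matches the mutants, the change preceded the deletions. Any additional differences would implicate the replaced regions, ideally confirmed by restoring them. If the parent lacks O-antigen, it could also mask real cassette effects, so the deletions should then be rebuilt in a phage-sensitive background.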